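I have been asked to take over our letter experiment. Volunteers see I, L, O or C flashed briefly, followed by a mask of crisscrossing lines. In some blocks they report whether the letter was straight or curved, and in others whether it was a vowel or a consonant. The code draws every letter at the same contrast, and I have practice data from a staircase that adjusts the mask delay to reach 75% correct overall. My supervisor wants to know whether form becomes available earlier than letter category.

A quick run could show an early advantage for form that was really informed guessing. A mask of lines may hide I and L best. Anyone who sees nothing can then answer "straight" and usually be right, whereas seeing nothing says little about vowels. The pooled staircase cannot reveal this, so my main job is to make each letter equally detectable.

1. I will pilot a present/absent task with this mask and half the trials blank, interleaving letters at onset delays from chance to ceiling. Jittering the mask will keep its overlap with the letter from being a cue.
2. For each person, letter and delay, I will calculate d′ = z(hit rate) − z(false-alarm rate) from the shared blanks, with bootstrap intervals.
3. I will compare letters at middle delays, where differences show, and see whether the faint ones share an answer.
4. I will adjust individual contrasts or stroke widths and retest. If two equally frequent categories are seen with probabilities a and b, and the first gets a proportion c of guesses, the gain is (c − 0.5)(b − a)/2. A visibility gap of 0.2 could thus supply five percentage points. The remainder must be small beside the effect we expect.
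5. I will choose common delays that keep both tasks off floor and ceiling, with each letter's settings fixed across tasks.

The main experiment will retain a detection block, and I will inspect errors by letter. For each person I will fit accuracy as s + (1 − s)g, where s = 1 − exp(−(delay/α)^β), β is common, and g is that task's probability of guessing the letter's correct answer. Blanks get their own curve. If one α per letter beats one per task by AICc, the gap need not reflect processing.

This remedy is largely untested, so that check matters. Matching will not equate the features each judgement needs, and U-shaped masking would require another curve.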